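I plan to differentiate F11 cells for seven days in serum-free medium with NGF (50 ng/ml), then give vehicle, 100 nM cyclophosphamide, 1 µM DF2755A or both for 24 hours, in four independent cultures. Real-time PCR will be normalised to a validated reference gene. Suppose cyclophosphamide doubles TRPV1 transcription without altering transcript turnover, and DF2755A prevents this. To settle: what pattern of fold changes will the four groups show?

Real-time PCR measures transcript abundance, which reflects both synthesis and decay. With turnover unchanged, doubled transcription moves TRPV1 mRNA towards twice its starting level, at a rate set by its half-life. If induction is prompt and sustained, an illustrative half-life of four to eight hours gives roughly 1.9- to 2-fold at 24 hours. A half-life as long as 24 hours would give 1.5-fold, reducing the size of the effect while preserving the pattern.

Toxicity could also distort the comparison, by provoking a stress response or selectively removing cells from the differentiated culture. To mimic or erase a twofold change, however, it would have to be substantial. Cyclophosphamide at 100 nM is far below usual cytotoxic concentrations, and its alkylating activity requires metabolic activation that F11 cells are unlikely to provide efficiently. There is likewise no particular reason to expect killing from 1 µM DF2755A, a CXCR1/2 inhibitor. Modest, uniform cell loss would be corrected by the validated reference gene, so toxicity is an unlikely explanation here.

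The expected fold changes are therefore 1 for vehicle, about 2 for cyclophosphamide, about 1 for DF2755A alone and about 1 for the combination. The value for the inhibitor alone assumes that it leaves basal transcription unchanged, which that group will test. With near-ideal amplification efficiency, cyclophosphamide should give a ΔΔCt of about −1, and the other groups should lie near zero.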